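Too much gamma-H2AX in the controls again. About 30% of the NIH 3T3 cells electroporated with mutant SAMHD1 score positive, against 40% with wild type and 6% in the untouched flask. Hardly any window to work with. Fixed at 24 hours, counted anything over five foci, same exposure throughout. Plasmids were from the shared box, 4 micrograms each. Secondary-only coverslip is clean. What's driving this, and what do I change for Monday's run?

The likeliest driver is electroporation stress plus DNA load, followed by endotoxin or a mix-up in the shared stocks. For Monday, use fresh, sequence-verified, endotoxin-free preps at 1 microgram, and fix at both 24 and 48 hours. Add pulse-only and empty-vector controls:

- If pulse-only is high, reduce voltage or pulse length.
- If empty vector exceeds pulse-only, reduce DNA further.
- If old mutant prep exceeds fresh at equal dose, retire it.
- If fresh mutant exceeds vector, suspect overexpression or residual activity, and try the catalytic mutant H206A/D207A with a weaker promoter.

Look up which mutant you have, since overexpressed allosteric mutants like D137A can still lower dNTPs. This varies between systems, so check dNTPs against vector.

Co-stain for SAMHD1 to score expressing cells, and give a 30-minute EdU pulse to score S phase separately, since replication alone produces foci. If background stays above roughly 15%, switch to doxycycline-inducible stable pools.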